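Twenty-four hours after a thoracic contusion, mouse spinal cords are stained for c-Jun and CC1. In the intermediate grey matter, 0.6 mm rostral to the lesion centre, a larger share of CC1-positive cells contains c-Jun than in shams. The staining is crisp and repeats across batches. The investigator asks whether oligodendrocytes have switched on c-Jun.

Restain with SOX10 and NeuN alongside CC1 and c-Jun before naming these cells.

**1. Why are more markers needed?**

Grey matter neurons can turn CC1-positive a day after contusion, although CC1 behaves normally in shams and injured white matter. Reproducible c-Jun co-labelling could therefore be neuronal.

**2. What would demonstrate an oligodendrocyte response?**

Per-mouse c-Jun positivity must rise among cells carrying both CC1 and nuclear SOX10. Lacking NeuN is insufficient, since injury can dim it.

**3. How many of the cells are neurons?**

The scant evidence gives no figure. Estimate it by counting CC1 and NeuN overlap in injured and sham grey matter.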